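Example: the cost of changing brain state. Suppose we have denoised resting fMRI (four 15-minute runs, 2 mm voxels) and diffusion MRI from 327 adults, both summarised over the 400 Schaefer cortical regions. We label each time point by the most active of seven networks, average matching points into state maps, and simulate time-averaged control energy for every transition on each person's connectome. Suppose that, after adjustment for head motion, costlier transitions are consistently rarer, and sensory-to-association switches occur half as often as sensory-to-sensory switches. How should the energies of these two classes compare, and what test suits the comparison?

Control energy measures the input needed to move between activity patterns on a given connectome. If costlier transitions are consistently rarer, the less frequent class should have the higher energy. The relationship supplies an ordering, however, so half the frequency need not mean twice the cost.

One concern is the atlas, since its boundaries shape both the state maps and the connections. To reverse the ordering, it would have to bias one class substantially relative to the other. Both classes use the same connectome, and 400 regions represent each of the seven broad networks with many parcels. Another resolution would probably shift absolute energies much more than their order, and nothing here suggests a reversal.

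Class size also deserves a check, because pooled counts depend on how many transitions each class contains. With visual and somatomotor networks counted as sensory, there are two directed sensory-to-sensory switches and up to ten sensory-to-association switches. Having more destinations would favour the latter, so it cannot explain their rarity. Energies should nevertheless be averaged over transition types, excluding persistence in the same state.

Sensory-to-association transitions should therefore require more energy. Each participant contributes one mean per class, and a paired t-test on the 327 differences, with 326 degrees of freedom, suits the comparison. A sign-flipping permutation test is a reasonable alternative. The mean difference and its confidence interval describe the size of the effect in modelled control cost.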